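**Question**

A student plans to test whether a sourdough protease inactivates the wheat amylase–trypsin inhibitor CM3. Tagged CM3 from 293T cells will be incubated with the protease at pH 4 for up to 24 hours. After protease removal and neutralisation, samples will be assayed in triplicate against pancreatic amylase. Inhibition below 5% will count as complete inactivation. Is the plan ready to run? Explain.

**Model answer**

The design treats absence of an activity as proof of its destruction, while assuming that a recombinant subunit starts with the activity of the natural complex. A change of host and loss of partners may undo that assumption, in which case any treatment appears successful.

Here even undigested CM3 will probably fall below 5%, and a useless protease would be credited with complete inactivation.

The readout must therefore change. Human-cell CM3, like Pichia-made CM3, CM1 and 0.19, can inhibit neither namesake enzyme, although the reason is not established. Limited evidence supports α-glucosidase for the human-cell form. The student should confirm dose-dependent inhibition of that enzyme by fresh CM3, with acarbose and mock-purification controls. Digests should then be compared with CM3 held at pH 4 without protease, using a dose in the roughly proportional part of the curve.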